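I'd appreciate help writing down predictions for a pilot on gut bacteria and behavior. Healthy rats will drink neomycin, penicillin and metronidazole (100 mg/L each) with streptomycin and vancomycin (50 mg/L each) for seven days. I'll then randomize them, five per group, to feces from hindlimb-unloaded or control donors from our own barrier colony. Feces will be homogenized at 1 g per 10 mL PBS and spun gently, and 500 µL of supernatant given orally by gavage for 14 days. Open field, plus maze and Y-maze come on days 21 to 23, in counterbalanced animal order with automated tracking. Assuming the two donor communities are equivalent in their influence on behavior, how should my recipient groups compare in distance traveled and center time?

The main thing to weigh is whether the procedure could make the rats unwell enough to suppress exploration. Each 500 µL dose represents about 50 mg of feces before the spin, perhaps a billion bacteria as a rough estimate. Rats normally eat considerably more fecal material than that through coprophagy, and your donors come from the same barrier colony. For a 250 g rat, the volume is 2 mL/kg, well below the usual gavage allowance of about 10 mL/kg. Infection or overload is therefore unlikely. Daily handling may shift activity, but it applies to both groups and would only obscure the comparison if the animals barely moved.

The antibiotics could also leave an effect. At roughly 25 to 30 mL of water daily, a rat receives about 10 to 12 mg/kg of each higher-concentration drug and half that of the others. These are modest doses, ending about two weeks before testing. Residual drug could impair the first inoculum or two, but gut transit takes around a day and dosing continues for fourteen. Incomplete depletion might limit engraftment, which would matter for interpreting a null result, but would not create a difference between equivalent communities.

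Could material from stressed donors act directly? Even allowing roughly a microgram of corticosterone and its metabolites per gram of feces, you would transfer only about 50 ng daily. That is negligible beside the recipient's own production, which is orders of magnitude greater.

I would predict no systematic difference in distance traveled or center time, with both groups exploring normally and individual values overlapping. With five per group, the standard error of the difference is about 0.6 of the between-rat standard deviation, so visible gaps in either direction can arise by chance, especially for center time. Record body weight and stool consistency, and keep feces from before and after transfer to confirm engraftment.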